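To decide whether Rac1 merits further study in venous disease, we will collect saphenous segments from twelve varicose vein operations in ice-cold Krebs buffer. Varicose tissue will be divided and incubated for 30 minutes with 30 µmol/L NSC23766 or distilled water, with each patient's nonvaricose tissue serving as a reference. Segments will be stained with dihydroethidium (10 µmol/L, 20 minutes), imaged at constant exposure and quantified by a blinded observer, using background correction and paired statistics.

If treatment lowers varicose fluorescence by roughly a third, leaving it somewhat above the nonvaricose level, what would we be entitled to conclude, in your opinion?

The obvious reading is that varicose tissue produces more oxidants than nonvaricose tissue and that part of this production depends on Rac1. This makes biological sense, since Rac1 helps activate NADPH oxidases and NSC23766 interferes with Rac1 activation.

The reading could be undone if the fall came from handling, differences between patients or selective imaging. However, dividing each specimen between drug and vehicle, keeping exposure constant and quantifying blind deal well with those possibilities. Dihydroethidium fluorescence is not specific to superoxide, and a single inhibitor cannot prove which target is responsible. Those limits would matter for a definitive mechanistic claim, but the decision here is only whether to investigate further. The remaining excess over nonvaricose tissue is unsurprising, since inhibition at 30 µmol/L is probably partial and there are other oxidant sources.

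Provided the fall is reasonably consistent across the twelve patients, the obvious reading holds. NSC23766 lowers the oxidant signal in varicose veins by about a third, consistent with a contribution from Rac1, which therefore merits further study.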